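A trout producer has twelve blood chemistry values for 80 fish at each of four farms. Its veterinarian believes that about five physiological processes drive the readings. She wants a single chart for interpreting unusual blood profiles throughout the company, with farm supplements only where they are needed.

Fit the farms jointly with some loadings held identical, and base the chart on components that can be shared with little loss of fit.

Suppose each reading is a weighted sum of processes plus noise. Universal processes have weights C, and s local ones have weights Bᵢ. Data standardized within farm i then follow

Xᵢ = Fᵢ[C, Bᵢ]ᵀ + Eᵢ.

A single farm's PCA absorbs part of Eᵢ and mixes C with Bᵢ. Rotation cannot remove that noise, so exact sharing often yields congruence under .95.

We therefore minimize Σ‖Eᵢ‖² directly, assuming uncorrelated, unit-variance scores. With loadings fixed, this means maximizing trace(FᵢᵀXᵢ[C, Bᵢ]). The SVD Xᵢ[C, Bᵢ] = UDVᵀ gives the solution Fᵢ = √80·UVᵀ. With scores fixed, regression gives C from the stacked farms and Bᵢ from farm i. Alternate until convergence.

Freeing a truly common component captures only noise, so explained variance R(s) should flatten once s is large enough. Fit s = 0 to 5 and maximize [R(s)−R(s−1)]/[R(s+1)−R(s)], judging the endpoints by eye.

Reliability with only four groups is unestablished, so check recovery on simulated farms with known loadings.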